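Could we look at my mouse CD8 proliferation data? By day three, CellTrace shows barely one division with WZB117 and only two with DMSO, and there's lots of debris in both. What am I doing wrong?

Your DMSO control is struggling too, so fix the culture before interpreting WZB117. Well-stimulated mouse CD8 cells usually reach about four to six divisions by 72 hours. Without seeing the plots, my best bet is early cell death, and I'd check these in order:

- The medium may be inadequate. Mouse T cells need fresh 50 µM 2-mercaptoethanol in RPMI with 10% FBS and glutamine, and benefit from about 50 U/mL IL-2.
- Stimulation may be weak. Coat with 2 to 5 µg/mL anti-CD3, add 1 to 2 µg/mL soluble anti-CD28, and seed 100,000 cells per flat-bottom 96-well.
- Labeling may be toxic. Try 1 to 2.5 µM CellTrace Violet for 10 to 20 minutes, then quench with complete medium.
- DMSO may be too high. Keep it at or below 0.1%.

To separate these, run a small plate in fresh medium with labeled and unlabeled cells, each with and without DMSO, plus an unstimulated labeled well to locate the undivided peak. Check viability before plating, then viability, CD25 and CD69 at 24 hours. Death only with dye or DMSO identifies the culprit, death everywhere suggests medium or isolation, and live cells lacking activation markers indicate poor stimulation, in which case try CD3/CD28 beads.

Once controls divide well, titrate WZB117 from 1 to 30 µM and record live counts alongside divisions. Even low doses can reduce respiration in human CD4 cells. That varies between labs and may not hold in mouse CD8s, so check oxygen consumption alongside glycolysis before attributing slower division to blocked glucose uptake.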